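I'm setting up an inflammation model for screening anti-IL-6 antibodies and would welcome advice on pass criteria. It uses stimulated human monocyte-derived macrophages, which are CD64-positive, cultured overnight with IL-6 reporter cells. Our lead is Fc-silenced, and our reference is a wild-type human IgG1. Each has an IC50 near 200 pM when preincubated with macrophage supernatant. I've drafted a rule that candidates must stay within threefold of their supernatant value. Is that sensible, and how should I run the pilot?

Hold off on that rule, because it could reject a sound silenced antibody. IL-6 secreted continuously next to reporters is likely to be harder to neutralize than IL-6 bound beforehand. Provisionally expect your lead near 2 nM, within 1-4 nM. Expect the reference to stay around 200 pM, since capture on macrophage CD64 should roughly repay the penalty without bettering its supernatant potency.

These figures are extrapolated from thin evidence with IL-23 and THP-1 cells, so use the pilot to test them.

1. Confirm CD64 for each donor and locate the signal peak without antibody.
2. Add twelve threefold dilutions from 400 nM at stimulation, and run premixed supernatant curves alongside.
3. Fit four-parameter curves with both plateaus, average log IC50s, and calculate each antibody's shift and the ratio between them.
4. Test Fc-swapped versions and CD64 blockade, which should weaken the reference if anchoring matters. Check IL-6 transcripts for changed production.

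Then set separate limits for each Fc format. Keep the serum constant, because human IgG competes for CD64 and could erode the reference's advantage.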